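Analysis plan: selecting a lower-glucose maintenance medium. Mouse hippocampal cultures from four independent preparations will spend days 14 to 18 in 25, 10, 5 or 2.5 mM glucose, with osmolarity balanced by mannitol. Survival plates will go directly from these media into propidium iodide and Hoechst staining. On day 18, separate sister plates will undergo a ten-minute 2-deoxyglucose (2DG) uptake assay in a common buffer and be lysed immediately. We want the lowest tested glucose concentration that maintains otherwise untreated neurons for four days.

Rationale. A glucose-only series can give false reassurance when its result is used to design a prolonged 2DG treatment. With the competitor present for a day or more, an otherwise adequate glucose level may no longer support survival, and keeping the sugars in proportion does not protect against this. In our design, the survival plates never receive 2DG, and the selected medium will be used without it. The compound serves only as a terminal assay reagent on other plates. An ordinary glucose dose-response analysis therefore answers the question, and no series of sugar mixtures is required.

1. We will image the same number of preselected fields in every well and count nuclei with the medium labels concealed. Fields will be excluded only for technical faults such as failed focus.
2. We will calculate each well's dead fraction as propidium iodide-positive nuclei divided by Hoechst-positive nuclei. Total nuclear counts will also be examined, because detached cells escape this fraction.
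3. We will average wells within each medium and preparation, treating the preparation as the independent replicate.
4. Within each preparation, we will subtract the dead fraction at 25 mM from that at each lower concentration. We will report the mean paired differences with 95% confidence intervals.
5. Working downward from 10 mM, we will accept a medium if its upper confidence limit is below our chosen margin of five percentage points of extra death. We will stop at the first that fails and select the lowest accepted, retaining 25 mM if none passes. An interval spanning the margin will be called inconclusive.
6. We will normalize uptake to protein and report it separately as a secondary outcome.

The conclusion will apply to four days of inhibitor-free maintenance at the plating density and medium volume tested.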